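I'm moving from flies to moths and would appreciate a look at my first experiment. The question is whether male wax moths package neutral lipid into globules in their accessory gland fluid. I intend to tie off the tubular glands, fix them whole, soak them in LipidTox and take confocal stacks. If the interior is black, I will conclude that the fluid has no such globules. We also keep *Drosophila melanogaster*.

Soaking whole organs is customary, but a black interior can conceal globules. In the fruit fly *Drosophila willistoni*, accessory gland globules barely show with LipidTox until the gland is punctured. Whether moth glands behave likewise is an open question. If they do, your plan would miss lipid that is there.

Prepare a few tied glands and a few nicked ones, with identically handled *D. melanogaster* glands as a positive control. Start from the fly recipe: 20 minutes in 4% paraformaldehyde, then one hour in LipidTox at 1:50 in phosphate-buffered saline. Use bright-field and differential interference contrast optics to verify that the nicked tubes still hold secretion.

Clearly stained globules establish presence. If the exposed fluid stays dark, give other opened glands an hour in LysoTracker Deep Red at 1:100 in the same buffer. It checks for a failure peculiar to LipidTox, though it cannot identify lipid.

Report nothing detectable only when retained contents are dark with both dyes and the control stains. For drained tubes, failed controls or conflicting dyes, record unknown and repeat.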